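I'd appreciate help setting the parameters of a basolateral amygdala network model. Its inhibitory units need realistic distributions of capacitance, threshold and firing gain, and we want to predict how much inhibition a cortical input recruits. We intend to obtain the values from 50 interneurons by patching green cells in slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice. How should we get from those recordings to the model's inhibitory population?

Recordings chosen by green fluorescence in these slices come from both interneurons and principal neurons. About a quarter of the patched cells are principal neurons, and about a third of green cells stain for their marker, CaMKII. If you fit the whole set, some of your inhibitory units will inherit the properties of excitatory cells, and your prediction of recruitment will carry that error. Cell identity therefore has to be settled before any fitting.

Begin with spare sections from about three of your mice. Co-stain for CaMKII, using Abcam ab52476 at 1:250, and for GABA or GAD67. Where nearby principal neurons are clearly labeled, score about 100 green cells per animal. Let p be the proportion that are CaMKII-positive and negative for the GABAergic marker.

If that proportion is large, a sensible first attempt is to collect at least 50/(1 − p) green cells, or 75 when p is a third. This only sets the workload, and it cannot tell you which recordings to use.

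For that, which is the most important part, classify the firing pattern of every cell. The current steps you need for gain will also separate principal neurons from CCK basket, neurogliaform and interneuron-selective cells. Fill each with 0.2% biocytin and confirm its class wherever you recover the morphology. The two approaches agree, so a clear firing pattern is enough when a fill is lost. Avoid filtering by soma size, which would strip the large CCK basket cells from your model.

Keep separate tables for interneurons, principal neurons and cells you cannot identify, and report all three. Also note that the green population contains no parvalbumin cells and few somatostatin cells, so take parameters for those classes from another source.

Finally, fit capacitance, threshold and gain from the identified interneurons alone, and use those distributions for the corresponding inhibitory units.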